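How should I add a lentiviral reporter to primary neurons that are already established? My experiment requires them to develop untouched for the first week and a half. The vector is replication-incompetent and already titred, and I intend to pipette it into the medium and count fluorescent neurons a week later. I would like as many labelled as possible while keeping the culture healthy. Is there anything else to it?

Include hyaluronidase. Maturing neurons surround themselves with a hyaluronan mesh that appears to obstruct the particles, so vector alone misses cells you could have labelled. Dissolve the bovine testicular enzyme that day at 90 U/mL in complete medium, and add it warm as one-third of the final volume, giving 30 U/mL. Follow with your vector and leave both for at least 48 hours. Stay within 10–30 U/mL, where extra death is not expected, because much higher doses kill. Support is limited, particularly beyond day 12, so check labelling and survival against enzyme-free wells.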